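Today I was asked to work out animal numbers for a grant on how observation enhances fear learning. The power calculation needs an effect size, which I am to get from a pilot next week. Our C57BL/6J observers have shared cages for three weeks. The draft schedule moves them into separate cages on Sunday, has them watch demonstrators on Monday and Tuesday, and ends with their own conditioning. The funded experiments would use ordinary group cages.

A quick estimate from this schedule could understate the effect and make me request too many mice. Isolating C57BL/6J observers from the day before observation weakens their later acquisition, whatever it does for social interest. I will keep cagemates together on Sunday and Monday nights, separating them only for procedures and the roughly 15-minute pretest hold. My effect size will be the observer-minus-control difference in acquisition freezing, divided by the pooled standard deviation, with controls housed identically. Evidence on housing is thin, so measuring isolation's cost would require crossing housing with observation.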